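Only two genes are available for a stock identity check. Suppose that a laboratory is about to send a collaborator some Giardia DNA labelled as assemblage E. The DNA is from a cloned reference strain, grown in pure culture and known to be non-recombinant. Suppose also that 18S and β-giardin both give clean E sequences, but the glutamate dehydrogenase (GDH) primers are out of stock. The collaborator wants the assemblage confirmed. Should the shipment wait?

A missing GDH result matters when faecal DNA is being examined for zoonotic carriage. In cats, 18S and β-giardin can both show host-adapted F while GDH shows B. Unequal amplification of assemblages by the different assays is the best bet for why, with the luck of sampling scarce DNA as a runner-up. The animal itself might be carrying either a mixture or recombinant parasites. For those samples, all three loci are run regardless of agreement.

Here, the source of the DNA removes the concern. A pure culture grown from a clone contains no second assemblage for an assay to pass over, whether by preference or by chance. Because the strain is also non-recombinant, its GDH gene belongs to the same assemblage as its other genes. The ordinary identity check is sufficient.

1. Match the tube label and lot number to the strain record, so that the paperwork describes the material being sent.

2. Look at the blanks from each round of amplification. They should contain no product. A contaminated blank calls for repeating the run with fresh reagents, as it would in any PCR.

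3. Trim the poor-quality ends from the reads, and confirm that the remaining sequence covers positions that distinguish E from the other assemblages.

4. Save the alignments against reference sequences together with the chromatograms, so that the recipient can inspect the assignment.

5. Write "assemblage E, confirmed at 18S and β-giardin" on the accompanying sheet.

There is no need to test recovery of B from artificial mixtures. That exercise shows how far a negative from faeces can be trusted, and no such negative is being claimed. Deep sequencing would likewise add nothing to the requested confirmation. Provided the records and blanks are in order, ship the DNA without waiting for the primers.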